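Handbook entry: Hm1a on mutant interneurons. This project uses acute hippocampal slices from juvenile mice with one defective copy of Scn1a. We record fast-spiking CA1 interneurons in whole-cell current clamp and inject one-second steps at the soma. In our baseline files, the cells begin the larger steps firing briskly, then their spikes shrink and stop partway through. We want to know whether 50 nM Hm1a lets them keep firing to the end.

1. Confirm that steps suit the question. Long steps can miss a sodium channel activator in cells that already sustain their firing, because the rate may hold steady while synaptic responses grow. That situation calls for a fixed synaptic stimulus set to about 50% spike probability. These cells stop partway through the step, and that failure is what we want to measure, so use the ordinary protocol.
2. Record a baseline series extending into the currents where firing collapses, since a rescue would appear there.
3. Apply Hm1a and repeat the same amplitudes from the same membrane potential. The starting voltage affects how many sodium channels are available.
4. Plot spike count against current, and note the time of the last spike. Use one spike criterion throughout, because shrinking spikes are easy to count inconsistently.
5. Compare the paired changes with vehicle recordings of equal duration, so that drift is not mistaken for rescue.

Report the result as an effect on sustained firing. That conclusion needs no synaptic stimulation.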